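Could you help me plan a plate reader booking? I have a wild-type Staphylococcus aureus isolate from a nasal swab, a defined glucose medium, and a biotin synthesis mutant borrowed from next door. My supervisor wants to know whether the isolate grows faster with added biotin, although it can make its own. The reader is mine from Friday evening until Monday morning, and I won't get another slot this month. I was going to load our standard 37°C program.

Change the program to 30°C. At 37°C, making biotin may not hold the isolate back at all, so you could spend your only slot on identical curves. In cooler cultures, supplying it can raise the growth rate by roughly half. Not every lab sees this, so check it by running both temperatures when you next have the reader.

1. Treat the medium with streptavidin, since a few nanomolar of stray biotin would erase the contrast.
2. Wash overnight cultures once and dilute them to OD600 0.0001.
3. Give each strain replicate wells with no biotin and with 4 nM, using 500 µL per well in a 48-well plate. Include blanks.
4. Shake the plate and read it every 15 minutes for about 40 hours, which your weekend allows.
5. Confirm that the mutant grows only with biotin.
6. Plot ln(blank-corrected OD) against time and fit the exponential stretch. The doubling time is ln2/slope.

Give your supervisor the temperature and medium alongside each value, and repeat with independent cultures before treating the answer as settled.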